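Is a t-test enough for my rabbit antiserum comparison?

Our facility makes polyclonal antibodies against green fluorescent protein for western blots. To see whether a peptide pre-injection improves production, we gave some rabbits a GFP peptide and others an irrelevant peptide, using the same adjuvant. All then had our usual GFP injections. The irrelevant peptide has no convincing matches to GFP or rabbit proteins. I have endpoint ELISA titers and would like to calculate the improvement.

A t-test can tell you that those groups differ, but it cannot tell you which one moved. Irrelevant peptides are capable of depressing a later antibody response about threefold, despite clean database searches and negative tests after priming. The evidence is narrow and comes from mice, so you need to check whether it applies to your rabbits.

Unless this control has already matched adjuvant alone over your entire schedule, run the comparison again with a concurrent set of rabbits whose pre-injection contains adjuvant without peptide. Give every rabbit the same GFP course.

Average the log10 titers to get T for GFP peptide, C for irrelevant peptide and A for adjuvant. Your current comparison is T − C = (T − A) + (A − C). Only the first term is improvement due to the GFP peptide. The second is suppression by the control.

Use ANOVA with Tukey intervals, and report a 10^(T − A)-fold improvement only if T is convincingly above both A and C. Also test the final bleeds against the irrelevant peptide, since antibodies to it may emerge late.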